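A band on a blot shows a pathogen protein still associating with a rice immune receptor whose recognition domain has been deleted. The domain does matter, but the remaining receptor supports an association too. Eliminating one means to an end need not eliminate the end.

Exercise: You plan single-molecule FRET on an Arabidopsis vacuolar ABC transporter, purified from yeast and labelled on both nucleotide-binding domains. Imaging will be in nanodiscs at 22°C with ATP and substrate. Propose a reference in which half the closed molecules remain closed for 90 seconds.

Solution: Opening, like association, can arise in two ways, so either may sustain it alone. Mutating the catalytic glutamate to glutamine resembles deleting the domain: it removes opening through hydrolysis, but leaves simple reversal of closure. Suspect, therefore, that a supposedly locked mutant could keep opening.

The mutation gives TmrAB a closed half-life of about 24 minutes, yet leaves bovine MRP1 at the wild-type dwell of about 30 seconds. Even a closed structure would not tell you which yours resembles.

Test both the mutant and wild type plus 1 mM orthovanadate, using 5 mM Mg-ATP and saturating substrate. Determine closed occupancy, because vanadate can leave a transporter mostly open, and dwell time corrected for bleaching. Choose a well-populated closed state that clearly outlasts untrapped wild type and averages at least 130 seconds.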